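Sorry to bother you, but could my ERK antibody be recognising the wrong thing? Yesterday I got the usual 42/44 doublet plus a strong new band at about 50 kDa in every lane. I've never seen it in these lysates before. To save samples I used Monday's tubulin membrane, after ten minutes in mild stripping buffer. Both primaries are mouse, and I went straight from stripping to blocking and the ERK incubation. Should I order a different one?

Don't order another. The new band is almost certainly tubulin, which runs at about 50 kDa. Mild stripping often leaves some primary behind, and your anti-mouse secondary detects both antibodies.

- To confirm, run ERK on a fresh membrane when you can spare lysate. You should see only the doublet.
- To reuse this membrane, strip for 30 minutes at 50 °C in 2% SDS, 62.5 mM Tris pH 6.8 and 0.8% mercaptoethanol in a hood. Wash well, reblock and check that secondary alone gives a blank before reprobing, though you may lose some protein.

If the doublet is cleanly separated from the tubulin, yesterday's blot is probably usable as it is. Next time, probe ERK first and tubulin last, or use a rabbit antibody for one of them.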